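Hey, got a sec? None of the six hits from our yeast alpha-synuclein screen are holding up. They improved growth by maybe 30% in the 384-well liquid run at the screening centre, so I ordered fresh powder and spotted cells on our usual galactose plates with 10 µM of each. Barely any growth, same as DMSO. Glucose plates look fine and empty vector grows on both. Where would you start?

I'd start with the assay conditions, because your plates are probably too harsh to show a 30% benefit. Full galactose induction leaves almost no growth to improve, and spotting mostly resolves severalfold differences. Your controls show that the strain and medium behave, but these hits haven't had a fair retest yet.

1. Repeat the centre's liquid assay first. Get their exact strain, medium, preculture, inoculum, compound concentration and readout time. If you need starting values, pregrow in raffinose, dilute to an OD600 of about 0.02 and follow growth for 48 hours at 30°C. Use four to six wells per condition with matched DMSO, avoid the edges and compare areas under the curves.

2. Soften the toxicity if the controls still barely grow. Try galactose from about 0.05 to 2% in raffinose, aiming for 30 to 50% of empty vector growth. GAL induction can be switch-like, so a strain with fewer synuclein copies may be easier to tune.

3. Run a dose series, roughly 1 to 50 µM. Compounds often need higher concentrations in agar, and some won't tolerate being added while it's hot. Ask whether the screening strain lacked efflux genes such as PDR5, since 10 µM could do very little in a strain with intact pumps.

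4. If the matched assay still fails, test the centre's original stocks beside your powder. Activity only in their sample suggests an impurity, a breakdown product or the wrong identity or concentration, which LC-MS can help resolve. If neither works while their positive control does, the hits were probably noise or plate position effects, so revisit the raw plate maps.

You can cover the first three in a few plates this week. For anything that repeats, check synuclein levels by blot and test an unrelated GAL reporter, since compounds that simply reduce induction are classic false hits in this screen.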